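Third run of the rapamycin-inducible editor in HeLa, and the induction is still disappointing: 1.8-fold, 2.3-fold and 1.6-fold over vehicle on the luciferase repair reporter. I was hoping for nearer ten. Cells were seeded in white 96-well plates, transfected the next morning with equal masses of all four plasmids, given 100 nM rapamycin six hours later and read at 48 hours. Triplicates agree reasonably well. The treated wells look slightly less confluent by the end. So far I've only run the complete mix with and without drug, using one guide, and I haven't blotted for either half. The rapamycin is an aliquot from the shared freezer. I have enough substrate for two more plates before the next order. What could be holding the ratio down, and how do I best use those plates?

My best bet is high background in the vehicle wells, with rapamycin also depressing the induced signal. In order, I'd consider these causes:

- Too much editor activity without drug. If one half carries an intact deaminase, rapamycin controls only its recruitment, and a hyperactive variant such as E488Q can edit the reporter even without a guide. Abundant halves can also associate without drug. Check your variant and try cutting both halves five- to tenfold.
- Inhibition of mTOR. Rapamycin slows growth and translation, which fits the lower confluence and suggests your aliquot is active. Try 10 nM and normalise to an unmutated luciferase.
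- Weak induced editing. A poor guide or a poorly expressed half would leave both readings near the reporter-only floor.

Look at your existing raw counts first, since vehicle wells far above instrument background would favour leak. Then use plate one for diagnosis, running these in triplicate with vehicle, 10 nM and 100 nM rapamycin:

- Test the complete mix at the current, one-fifth and one-twentieth editor doses.
- Include reporter alone, a non-targeting guide, each half omitted in turn, and reporter plus the deaminase half with no guide.
- Add unmutated luciferase and, if available, an intact editor.

That takes 90 wells. Hold reporter, guide (where present) and total DNA constant using empty vector, and match the DMSO. Add drug about 24 hours after transfection and read a day later to shorten mTOR inhibition.

If the deaminase half gives most of the background without a guide, try less of that half and compare wild-type ADAR2, since new guides would leave most of that leak. If background needs both halves, they are assembling spontaneously, so reduce both. Any drop in unmutated luciferase tells you how much induction the drug is hiding. If everything sits near the floor, blot for both halves from a parallel larger well, which costs no substrate. A weak intact editor as well would point to the guide.

Spend plate two on the winning condition, varying the ratio of halves or the deaminase variant, or on two or three new guides if signal was the problem. Save RNA from parallel wells, because Sanger sequencing measures editing independently of translation. If drug suppression dominates, switch to AP21967, which needs the FRB T2098L variant. Persistent leak calls for a weaker promoter or, if it needs both halves, another split site.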